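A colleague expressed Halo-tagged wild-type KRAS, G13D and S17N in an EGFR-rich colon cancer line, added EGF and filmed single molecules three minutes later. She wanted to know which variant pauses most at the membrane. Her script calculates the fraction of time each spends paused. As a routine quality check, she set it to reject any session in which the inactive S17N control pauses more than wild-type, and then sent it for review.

Remove that check, because it could reject sound sessions. Pauses reflect binding to any slow partner, activators included. S17N clings to SOS1, which after EGF is trapped roughly twice as much as BRAF. This probably explains why S17N can outrank both oncogenic and wild-type KRAS. Make starved wild-type the low control, track both partners after EGF, and predict pausing by summing each state's share of time multiplied by its trapped fraction. Findings vary between labs, so verify the order in this line and test whether SOS1 depletion reduces S17N pausing.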